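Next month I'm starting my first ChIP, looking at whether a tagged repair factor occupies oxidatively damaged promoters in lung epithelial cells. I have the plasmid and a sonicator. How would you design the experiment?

I'd start with crosslinked ChIP-qPCR at a few promoters, comparing treated and untreated cells, and leave sequencing until that works.

- Optimize shearing first. Fix in 1% formaldehyde for 10 minutes, quench with 125 mM glycine, and try 5 to 25 cycles of 30 seconds on and off, keeping samples cold. Reverse the crosslinks and look for 200 to 500 bp fragments on a gel.
- Express the factor near endogenous levels, because excess protein binds open promoters nonspecifically. A stable pool is better if your cells transfect poorly.
- Pilot 100 to 500 µM fresh peroxide in pyruvate-free medium, harvesting at 15, 30 and 60 minutes. Choose a dose that leaves at least 80% viable the next day.
- Use about five million cells and 2 to 5 µg of ChIP-validated tag antibody per IP, saving 2% as input. Incubate overnight at 4°C, capture on magnetic protein A/G beads, and wash with low salt, high salt, LiCl and TE. Reverse overnight at 65°C, digest with RNase and proteinase K, and column purify.
- Include empty-vector cells with the tag antibody, treated and untreated, as your main negative control. H3K4me3 at GAPDH shows that the procedure works.
- Design 80 to 150 bp amplicons for three to five candidate promoters, an unrelated active promoter and a gene desert. Report percent input from three independent experiments.

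Occupancy alone won't show that those promoters are damaged. Test that by comparing qPCR of genomic DNA with and without Fpg digestion, using longer amplicons, since cleavage at oxidized purines reduces amplification. Prepare this DNA without sonication or phenol, which can add oxidation.

If the histone control works but your factor gives nothing, add 2 mM DSG for 30 to 45 minutes before formaldehyde to catch indirect binding, and recheck shearing. Potassium bromate is a better treatment if you specifically want 8-oxoguanine, and CUT&RUN is worth trying if cells are scarce.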